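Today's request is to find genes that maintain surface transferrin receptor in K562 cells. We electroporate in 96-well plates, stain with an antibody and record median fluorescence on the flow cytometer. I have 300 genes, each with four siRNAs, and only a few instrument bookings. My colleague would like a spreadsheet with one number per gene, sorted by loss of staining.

The telling detail is "one number per gene." Nobody needs to interpret individual sequences yet, so why acquire 1,200 samples per round just to average them into 300? Delivering each gene's four siRNAs together can score it at least as reproducibly in a quarter of the wells.

I'll split our usual electroporation dose equally among the four and run two independent rounds. For log2 fluorescence y, I'll calculate z = (y − median)/(1.4826 × median absolute deviation) across each plate's library samples, most of which should be unaffected. The spreadsheet gets the mean z.

Even perfect duplicates could reflect an unintended target, and further rounds would inherit it. Any free bookings will go to fresh sequences for the top genes, one per sample.

Labs disagree about pooling, and I have no evidence for it with electroporation. I'll first run a subset in duplicate in each format, alongside unrelated sequences against those genes from another supplier. Their average is my reference. If singles correlate clearly better with it when I bootstrap the genes, I'll use singles.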